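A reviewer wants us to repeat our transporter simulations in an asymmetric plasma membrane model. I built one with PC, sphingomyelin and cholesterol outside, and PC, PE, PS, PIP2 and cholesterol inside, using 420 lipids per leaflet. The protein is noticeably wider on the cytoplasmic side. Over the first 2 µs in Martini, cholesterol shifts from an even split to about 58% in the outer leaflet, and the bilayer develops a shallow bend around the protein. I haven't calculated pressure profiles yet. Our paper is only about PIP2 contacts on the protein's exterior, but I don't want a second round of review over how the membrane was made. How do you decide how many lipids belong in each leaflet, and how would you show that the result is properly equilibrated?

Choose the counts by matching leaflet areas, allowing for the protein. Simulate a symmetric bilayer of each composition for 1 to 2 µs to get its area per lipid. Subtract the protein's cross-section in each leaflet from the box area, then divide by the corresponding value. An extra 5 nm² of protein displaces roughly ten lipids.

Your equal counts may overcrowd the inner leaflet, which could explain both observations. However, 58% outer cholesterol is plausible given its preference for sphingomyelin, and a conical protein can bend a balanced membrane.

Calculate lateral pressure profiles now, aiming for leaflet tensions near zero within error. Curvature complicates these, so use a flat, protein-free patch to validate the lipid densities. If your counts are off by more than a few percent, rebuild with adjusted phospholipid numbers and the relaxed cholesterol split, since phospholipids won't flip on this timescale.

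For the reviewer, run three independent replicas of 10 to 20 µs. Show that cholesterol distribution, box area, thickness, curvature and PIP2 contacts plateau, and discard everything before that. Include PIP2 binding and unbinding counts, since exchange may be your slowest process. Finally, keep the 420/420 system as a control, because finding the same PIP2 sites with different leaflet counts is your strongest answer to questions about construction.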